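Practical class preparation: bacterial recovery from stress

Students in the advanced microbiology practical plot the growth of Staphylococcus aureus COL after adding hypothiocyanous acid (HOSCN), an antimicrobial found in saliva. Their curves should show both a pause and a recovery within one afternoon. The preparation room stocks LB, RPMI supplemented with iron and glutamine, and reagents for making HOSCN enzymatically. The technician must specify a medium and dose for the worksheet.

Most people would reach for RPMI, reasoning that its low thiol content spares the oxidant. Yet 250 µM barely affects COL growth there, while 135–250 µM in LB pauses it for roughly one to two hours.

1. Rehearse in LB, because this choice puts an effective dose within reach of a dilute stock.
2. Prepare HOSCN fresh and filter out the lactoperoxidase to stop production. Measure bleaching of 2-nitro-5-thiobenzoate in a 1 cm cuvette: molarity = ΔA412 × dilution factor / (2 × 14,150).
3. Split three independent cultures at OD540 0.5. Density must match because cells detoxify HOSCN.
4. Add 0, 95, 135, 175, and 250 µM, equalizing volumes with buffer so dilution cannot mimic inhibition.
5. Read OD for four hours to catch recovery, and pick a pause that fits the session.
6. Compare viable counts before dosing and during the pause, because survivors can mask partial killing.
7. Titrate again if the strain or oxidant changes, since this ranking of media is known only for COL with HOSCN.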